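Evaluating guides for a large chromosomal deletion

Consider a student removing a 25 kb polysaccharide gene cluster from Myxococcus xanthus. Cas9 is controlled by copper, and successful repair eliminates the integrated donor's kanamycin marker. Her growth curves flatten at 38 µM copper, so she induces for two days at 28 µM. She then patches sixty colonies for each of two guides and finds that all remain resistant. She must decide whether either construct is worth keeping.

Retest both guides for one generation at about five times the growth-arresting concentration before discarding either. A growth curve shows how much continuous Cas9 expression cells can bear. They can survive considerably more inducer for a few hours, and weak guides probably need the additional Cas9.

Grow the strains for about 48 hours at 30 °C with selection but no added copper. Wash, and resuspend for four hours in medium containing 190 µM copper and no kanamycin. The dose must stay below the Cas9-free parent's tolerance, roughly 500 µM. Plate in soft agar lacking both additives, incubate for five to seven days, and patch with and without kanamycin. Verify sensitive colonies by PCR from outside the homology arms and by sequencing.

Rescued guides may remain inefficient. Finding a deletion of frequency p with 95% probability takes about 3/p colonies, so sixty negatives only place the frequency below about 5% under that induction.

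These settings rest on little evidence and are not established optima. Check survival and deletion frequency at neighboring doses, alongside uninduced and mildly induced cultures.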